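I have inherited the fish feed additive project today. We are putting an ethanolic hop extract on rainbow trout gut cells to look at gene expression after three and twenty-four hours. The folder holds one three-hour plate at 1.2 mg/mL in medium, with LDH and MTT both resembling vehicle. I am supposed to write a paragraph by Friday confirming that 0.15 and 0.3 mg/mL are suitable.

A quick sign-off would declare two doses harmless that nobody has measured. I would be assuming that adding less means exposing cells to less, but hop resins dissolve poorly in water. If harmful material precipitates at 1.2, leakage could peak right around our working range. MTT doesn't reassure me, since it can stay high for hours in leaking cultures.

So I need twofold steps from 1.2 down to about 0.019 mg/mL, run together with identical ethanol and read at both times. I'll calculate LDH release as 100 × (treated − vehicle) / (total lysis − vehicle), work upward, and approve only doses before the first above 10%. If the bottom one fails, I'll dilute further.

I'll also spin cell-free mixtures briefly at low speed. Losing a larger share of absorbance at higher doses would indicate precipitation. Spiking lysate with extract will check for assay suppression.

I can't assume trout cells will show this hump, as the evidence is narrow and the mechanism unsettled. The paragraph waits for the curve.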